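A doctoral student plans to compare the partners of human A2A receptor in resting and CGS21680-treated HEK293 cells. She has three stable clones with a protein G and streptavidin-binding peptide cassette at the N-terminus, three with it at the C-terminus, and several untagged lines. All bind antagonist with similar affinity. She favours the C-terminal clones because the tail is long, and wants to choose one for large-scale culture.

Question 1. Do tail length and antagonist affinity justify her preference?

Answer. They do not. The tail lies where G proteins and regulators bind, and this cassette there reduces agonist potency about 20-fold without altering antagonist affinity. Impaired Gs coupling is the inferred cause. She should favour the N-terminal clones, since that end tolerates the cassette although it is short and has no signal peptide.

Question 2. How should she confirm her choice?

Answer. She should match tagged and untagged lines by Bmax, because spare receptors can disguise a defect. She should then measure cAMP across a full CGS21680 range, because saturation can hide lost potency. A suitable clone has a comparable maximum and an EC50(tagged)/EC50(untagged) near one, judged against variation between clones.

Question 3. Will everything purified from that clone represent normally regulated surface receptor?

Answer. No, immature receptor and its chaperones will also be recovered. She should measure surface expression and purify from untransfected cells to identify background. Normal cAMP also leaves phosphorylation, ubiquitination and internalisation untested.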